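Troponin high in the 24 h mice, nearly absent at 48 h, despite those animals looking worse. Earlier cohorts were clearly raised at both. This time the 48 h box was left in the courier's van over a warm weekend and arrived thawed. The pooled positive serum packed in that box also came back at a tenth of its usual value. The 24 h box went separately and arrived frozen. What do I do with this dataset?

Keep the 24 h results, provided their assay controls passed, and exclude the whole 48 h set as compromised in transit. The troponin almost certainly degraded in the van. Levels can fall naturally by 48 h, but that wouldn't explain your pooled positive losing 90% too.

Don't multiply by ten to rescue the values, because degradation varies between samples, and reassaying the same tubes won't recover the signal. Report the time point as missing, with the reason and the control result, and keep the raw data and courier record. Earlier cohorts can provide context but can't fill the gap.

To confirm, check that the kit controls passed on the 48 h plate, and run a pool aliquot that stayed frozen beside the shipped one. A normal result from the frozen aliquot points to the shipment. If both are low, troubleshoot the assay as well.

Any 48 h serum you held back is the best replacement. Failing that, histology on stored hearts may confirm injury, though injured mouse hearts can look normal on routine sections. This varies by model, so check whether it shows damage in your mice with high troponin. If 48 h troponin is essential, repeat that time point with concurrent controls, ideally with a small 24 h group to link the cohorts.

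Next time, ship on Monday or Tuesday with several days' extra dry ice and a temperature logger, and keep a duplicate aliquot at −80 °C.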